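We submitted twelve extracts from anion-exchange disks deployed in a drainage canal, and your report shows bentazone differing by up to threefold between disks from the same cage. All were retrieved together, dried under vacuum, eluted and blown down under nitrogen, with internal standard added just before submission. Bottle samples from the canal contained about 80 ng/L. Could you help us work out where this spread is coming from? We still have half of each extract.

The spread most likely arose before the internal standard went in, either during deployment or during extraction. Added at that stage, it corrects for the measurement but not for earlier losses. Disks in one cage saw essentially the same water, and 80 ng/L should normally load them well above the quantification limit.

Were the disks exposed without a covering membrane? If so, my first suspect is uneven uptake or wear. Bare disks respond strongly to local flow, and over a week or more they can foul and shed sorbent. Compare the results with cage positions and any photographs or notes of thinning, staining or crumbling. If they were covered and came back intact, extraction is the better bet. Eluent can channel through a dried or clogged disk, bentazone releases poorly without enough acid or competing salt, and extracts blown to dryness may redissolve incompletely.

Matrix suppression at our end is also possible, particularly if the internal standard isn't labelled bentazone, and it is the quickest thing to check. Please send the retained halves, noting whether they contain internal standard. We would run the highest and lowest from each cage as they are, diluted fivefold and with a known bentazone addition. If the corrected results converge, the problem is analytical and we can remeasure all twelve. If the gap remains, it is real in the extracts. Should you still have the disks, soak them in fresh eluent, since substantial extra bentazone from the low ones would show incomplete elution.

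Next time, mount the disks in rigid holders facing the same way, behind 0.2 µm polyethersulfone membranes, and use a sampling rate calibrated for that arrangement. Spike labelled bentazone onto each disk before drying, let each eluent portion soak for a few minutes, and stop the blowdown at about 0.5 mL, below 40 °C. Include a field blank and two spiked disks.

Earlier losses can't be corrected retrospectively, so if the spread stands, report each cage's mean and range as semiquantitative.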